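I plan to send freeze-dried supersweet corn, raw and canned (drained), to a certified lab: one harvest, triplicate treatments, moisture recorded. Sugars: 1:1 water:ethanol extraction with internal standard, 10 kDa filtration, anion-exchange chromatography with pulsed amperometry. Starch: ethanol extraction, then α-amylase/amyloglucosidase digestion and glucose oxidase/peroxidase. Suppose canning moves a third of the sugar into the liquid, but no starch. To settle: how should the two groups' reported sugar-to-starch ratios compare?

Sugar and starch are measured by different methods, each with its own recovery, so either could read somewhat high or low. A proportional bias shared by raw and canned samples cancels when their ratios are compared. Only a sizeable difference in recovery between groups would matter. The main candidate is that canning gelatinises starch and makes it easier to digest, but the standard hot α-amylase step gelatinises the raw starch too. Ethanol extraction removes free sugars beforehand, the sugar assay has an internal standard, and both groups arrive freeze-dried. Any remaining difference should be small beside a one-third loss.

The canned corn's sugar-to-starch ratio should therefore be about two-thirds of the raw value. For example, a raw ratio of 1.5 would become about 1.0. Losing sugar reduces the kernels' dry mass, so starch per gram of dry matter will rise somewhat and sugar per gram will fall by less than a third. That shared denominator drops out of the ratio, leaving it roughly 33% lower after canning.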